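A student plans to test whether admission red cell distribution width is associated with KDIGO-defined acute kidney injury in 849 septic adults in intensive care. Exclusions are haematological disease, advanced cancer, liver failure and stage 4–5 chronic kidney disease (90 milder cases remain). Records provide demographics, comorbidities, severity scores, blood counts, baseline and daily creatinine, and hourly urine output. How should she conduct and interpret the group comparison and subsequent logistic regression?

A red cell sampled at admission has typically circulated for weeks, its size reflecting earlier iron supply, inflammation and marrow activity. It then waits in EDTA, where it swells slowly, but routine analysis within a few hours changes little. The measured width therefore largely describes a population formed before the acute kidney injury.

Cells produced during chronic kidney disease may vary more in size, and their host is more vulnerable to injury. However, these 90 patients are only about 11% of the cohort and have milder disease, so both differences would have to be large to create the association. Baseline creatinine is recorded, allowing adjustment and a confirmatory analysis without them.

The plan is sound. She should assign KDIGO status from creatinine and urine output over a fixed window, compare RDW between groups with a t or Mann–Whitney test, and compare categorical variables by chi-squared test. Logistic regression should keep RDW continuous and adjust for age, sex, comorbidities, baseline renal function, haemoglobin and severity, preferably without the score's renal component. An adjusted odds ratio per percentage point above one, with a confidence interval excluding one, supports an independent association, though not causation. Any claim of prediction should exclude injury already present at admission.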